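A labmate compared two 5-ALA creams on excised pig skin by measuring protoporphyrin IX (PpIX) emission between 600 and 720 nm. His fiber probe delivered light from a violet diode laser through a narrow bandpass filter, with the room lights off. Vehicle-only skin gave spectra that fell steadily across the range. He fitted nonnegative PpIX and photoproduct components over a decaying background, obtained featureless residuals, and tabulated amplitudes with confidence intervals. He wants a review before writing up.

The fit is appropriate, and he should keep it. A decaying background becomes a poor assumption when excitation comes from a filtered broadband lamp. Some of that lamp's red output can reach the sample and bounce into the detector, overpowering autofluorescence and reversing the slope. Such data call for a baseline that is free to rise.

Here the light came from a bandpass-filtered laser in a dark room, so that source of red light is absent. The vehicle-only spectra fall as autofluorescence should, and the residuals give no sign of a missing component. There is no reason to refit with an upward slope or add a leakage term.

He can proceed with the usual comparison. He should treat PpIX as detected where its interval lies above zero, average repeated readings within each piece of skin, and compare the creams across independent pieces, retaining the low readings. The write-up should state the excitation source and show a vehicle spectrum. Unless he calibrates against suitable phantoms, he should describe his results as relative fluorescence rather than concentration.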